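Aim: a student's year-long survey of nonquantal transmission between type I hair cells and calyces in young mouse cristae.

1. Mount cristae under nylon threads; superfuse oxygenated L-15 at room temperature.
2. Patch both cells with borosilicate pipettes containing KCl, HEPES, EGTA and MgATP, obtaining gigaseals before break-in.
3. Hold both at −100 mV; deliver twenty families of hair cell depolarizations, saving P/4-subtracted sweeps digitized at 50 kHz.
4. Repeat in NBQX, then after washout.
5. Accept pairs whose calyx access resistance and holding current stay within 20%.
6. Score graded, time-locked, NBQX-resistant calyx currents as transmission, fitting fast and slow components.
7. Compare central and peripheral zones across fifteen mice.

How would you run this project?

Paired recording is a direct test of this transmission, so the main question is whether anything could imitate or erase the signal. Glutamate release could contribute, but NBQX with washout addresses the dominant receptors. Your stability limits, however, cover only the calyx. What shows that the hair cell survives this long protocol? An initial gigaseal can fail, and P/4 would remove the large linear leak that announces it.

You would then be stepping an open, potassium-filled pipette right beside the calyx. Depolarizing commands could eject potassium in proportion to their size, evoking time-locked inward currents that need no glutamate receptors. A lost hair cell could therefore satisfy every scoring criterion, and your saved traces might not expose it.

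I would keep unsubtracted records from both electrodes and validate the hair cell in every block, including NBQX and washout. Require membrane capacity transients and voltage-gated currents, and discard blocks where these give way to a straight current-voltage line near open-pipette resistance. Compare zones using only the blocks that pass.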